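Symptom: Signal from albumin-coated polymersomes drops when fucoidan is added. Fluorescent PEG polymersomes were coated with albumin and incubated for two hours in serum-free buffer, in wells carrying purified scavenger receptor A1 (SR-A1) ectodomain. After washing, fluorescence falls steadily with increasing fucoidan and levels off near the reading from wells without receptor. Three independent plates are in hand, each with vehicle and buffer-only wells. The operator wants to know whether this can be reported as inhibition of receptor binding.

The receptor here is a purified protein on a plate, so the signal measures binding with no cellular uptake involved. Read the decrease as ordinary competition.

Fucoidan needs more care with living macrophages. At a saturating dose in serum-free RAW 264.7 cultures, it can increase uptake of protein-free polymersomes, and that increase can conceal blockade of coated ones. In that setting, you would judge its effect on coated particles against its effect on bare particles. These wells contain no cells whose uptake could rise, so that adjustment is unnecessary.

Proceed with the usual analysis. Subtract the matching receptor-free reading from each receptor well to obtain specific binding. For each plate and dose, calculate percent inhibition = 100 × (1 − specific binding with fucoidan / specific binding with vehicle). Plot inhibition against log concentration and show the variation among plates.

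Report that fucoidan inhibits binding of the coated particles to immobilized SR-A1. Whether macrophages use this receptor to internalize them is a separate question that requires cells.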